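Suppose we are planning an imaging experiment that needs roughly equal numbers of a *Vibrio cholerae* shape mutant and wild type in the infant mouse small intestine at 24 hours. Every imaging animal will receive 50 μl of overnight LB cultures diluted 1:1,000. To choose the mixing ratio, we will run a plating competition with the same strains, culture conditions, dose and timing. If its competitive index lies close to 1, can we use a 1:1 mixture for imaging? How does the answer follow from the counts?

Begin with what produces a colony count.

1. Let the dose contain M mutant cells and W wild-type cells. Plating the mixture estimates the input ratio, M/W.

2. Some cells survive entry into the host, and those survivors multiply or are cleared. Combine these events into a net yield per dosed cell at 24 hours, called a for the mutant and b for wild type. The intestine then holds aM and bW cells.

3. Plating the homogenate samples the same fraction of both populations. That fraction cancels, leaving an output ratio of aM/(bW).

4. Divide output by input. The starting numbers cancel, so the competitive index is a/b. Because this is a ratio, summarize the mice by averaging the logarithms of their indices and converting back to a geometric mean.

5. Ask which conditions a/b belongs to. Yields depend on the state of the cells when swallowed. In infant mice, a *V. cholerae* shape mutant can nearly match wild type from an overnight culture yet fall about 50-fold behind from an exponential one. Trouble arises when an overnight index is carried over to growing cells, or turned into a general claim that the gene matters little.

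6. Compare that with the present use. The plating animals and the imaging animals all receive overnight cultures, prepared identically, and the only aim is to predict their contents at the same hour. Whatever benefit stationary phase gives the mutant, through its envelope or through general stress tolerance, is equally present in both experiments. The measured a/b is exactly the quantity we need.

7. Solve for the mixture. The expected output ratio equals the input ratio multiplied by the index, so equal recovery requires an input ratio of 1 divided by the index.

Run the overnight competition as planned and, with an index close to 1, dose the imaging animals with a 1:1 mixture.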